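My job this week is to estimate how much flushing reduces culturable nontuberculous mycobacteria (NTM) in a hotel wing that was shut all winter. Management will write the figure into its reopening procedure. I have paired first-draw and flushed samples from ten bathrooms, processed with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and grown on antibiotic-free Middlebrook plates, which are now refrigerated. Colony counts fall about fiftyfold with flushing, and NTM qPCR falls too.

The share of colonies that are really NTM after CPC treatment depends on how many competitors the water held. It can be below a tenth in heavily colonized first draws and much higher after flushing. My fiftyfold drop might therefore mostly describe other bacteria. Falling qPCR cannot tell me what grew.

I need a separate fraction for each half of every pair. I will randomly pick at least 10% of colonies, more if NTM are rare, and run bead-beaten extracts on MALDI-TOF with a mycobacterial library and positive control. Unidentified isolates get acid-fast staining or sequencing, and failed subcultures get their own tally.

Each count then becomes presumptive CFU/L × (NTM isolates ÷ isolates analyzed). The log reduction is log10(adjusted first draw ÷ adjusted flushed), reported with both sets of counts and the isolate numbers.

I will also request heterotrophic counts and residuals on fresh pairs, treating thousands of CFU/mL as a rough warning. Where adjusted counts are low but qPCR is high, overgrowth may have hidden NTM. I will report both and flag that reduction as unreliable.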